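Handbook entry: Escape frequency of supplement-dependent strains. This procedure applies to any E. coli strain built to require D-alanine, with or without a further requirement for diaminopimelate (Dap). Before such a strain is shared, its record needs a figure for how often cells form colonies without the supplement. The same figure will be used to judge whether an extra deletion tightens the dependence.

Escape counts can depend on the agar. Some of these strains give about ten times more D-alanine-independent colonies on L-form-like (LFL) agar than on LB, so LB alone can overstate containment.

1. Prepare both media, to expose any gap. For LFL, autoclave 75.2 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM MgSO4, and mix equal parts.
2. Wash independent stationary-phase cultures to remove leftover supplement.
3. Plate on each medium with both, either or neither of 200 µg/mL D-alanine and 50 µg/mL Dap, to separate the requirements.
4. Incubate at 37°C until counts plateau, since escapees can be slow.
5. Divide selective by fully supplemented counts within each medium, correcting for dilution. For blank plates, the 95% upper bound is three divided by the viable cells plated.
6. Restreak several colonies on their selective agar and on supplemented agar. Those regrowing only with supplement are residual growth and are excluded.
7. Record both frequencies and quote the higher confirmed one. Keep or drop an extra deletion only after testing persistence where the strain will be used.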